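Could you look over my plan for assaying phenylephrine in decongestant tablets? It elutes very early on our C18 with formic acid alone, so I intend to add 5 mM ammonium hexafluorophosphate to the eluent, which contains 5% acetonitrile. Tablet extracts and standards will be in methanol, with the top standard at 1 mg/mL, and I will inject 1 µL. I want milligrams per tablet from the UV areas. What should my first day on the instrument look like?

The usual first day goes straight to calibration, on the assumption that one microlitre is too little for its solvent to matter. With so little hexafluorophosphate, that assumption is unsafe. Nicotine, at your concentration, solvent, volume and salt level, gives distorted peaks that change between runs, although the injection is under 0.1% of a standard analytical column's void volume. Whether phenylephrine does this is not established, nor is it known to happen on every brand of column, so test your own system first.

Make your top standard twice at the same concentration, once in methanol and once in mobile phase. Run repeat 1 µL injections of the methanolic one and superimpose them. Check that each peak is well shaped and that the outlines agree, as well as the areas. Then do the same with the other solution.

If both series look good and hold steady, your plan can stand.

If only the mobile phase series does, use mobile phase for the standards and tablet samples. Should the extraction tie you to methanol, increase the salt or reduce the injection. For nicotine, 0.5 µL removes the trouble at the price of half the load. So does keeping 1 µL and using 20 mM ammonium hexafluorophosphate in the aqueous component, with 0.1% formic acid throughout and 5% acetonitrile at 25 °C. Treat these as starting points for your compound. If more salt holds it too long, raise the acetonitrile or the temperature.

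If both series look poor, methanol cannot be the entire explanation. I would still try more salt or a smaller injection first, though neither is guaranteed.

Stay with UV detection, since this salt is unsuitable for mass spectrometry. Repeat the comparison after each adjustment, and assay the tablets under the first conditions that give you well-shaped, matching peaks in your real sample solvent.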